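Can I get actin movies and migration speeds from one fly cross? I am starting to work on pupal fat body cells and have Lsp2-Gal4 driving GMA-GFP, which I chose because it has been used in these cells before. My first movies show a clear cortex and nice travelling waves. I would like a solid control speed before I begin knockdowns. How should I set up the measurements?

The detail that stands out is GMA-GFP in the cells you intend to time. It perturbs their speed, apparently downwards, for unknown reasons. You could easily miss this, because it lacks the thick bundles and internal rings that accompany slowing by Utrophin-GFP. Previous use is no guarantee either.

Switch to LifeAct-GFP. Whatever its reputation in other tissues, it makes no significant difference to speed with your driver. That falls short of proving it inert, and knockdown effects can be just 15%, so check your own stock.

Drive nuclear mCherry with and without LifeAct-GFP, using about 20 pupae each. From 16 hours after puparium formation, take widefield stacks every 90 seconds for three hours. Track nuclei in projections of the same body region, fix errors, and keep tracks lasting 90 minutes or more. Average path length over duration within each pupa, then calculate (reporter mean / control mean) − 1, with a confidence interval based on pupae.

Confirm normal waves by confocal too. If one cross really is your limit, use LifeAct-GFP and describe the speeds as those of reporter-expressing cells.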